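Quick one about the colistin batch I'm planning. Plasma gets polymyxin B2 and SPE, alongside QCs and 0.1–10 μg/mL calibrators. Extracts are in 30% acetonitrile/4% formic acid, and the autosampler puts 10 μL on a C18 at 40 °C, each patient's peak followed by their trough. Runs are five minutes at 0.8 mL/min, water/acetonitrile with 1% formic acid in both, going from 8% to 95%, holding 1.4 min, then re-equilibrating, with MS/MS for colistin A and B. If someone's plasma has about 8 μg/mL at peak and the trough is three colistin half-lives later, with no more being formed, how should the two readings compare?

Colistin is a cationic lipopeptide that sticks to surfaces, so a peak sample could leave a little behind for the following trough. However, your acidic, partly organic extracts help keep it dissolved, and 1% formic acid with a 95% acetonitrile hold washes the column each run. These samples are also only eightfold apart. Even a poor 1% carryover would add just 0.08 μg/mL, about 8% of the trough and within ordinary assay tolerance.

Three half-lives leave one eighth, so expect about 8 μg/mL at peak and 1 μg/mL at trough, summing colistin A and B. Both are within your calibration range.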